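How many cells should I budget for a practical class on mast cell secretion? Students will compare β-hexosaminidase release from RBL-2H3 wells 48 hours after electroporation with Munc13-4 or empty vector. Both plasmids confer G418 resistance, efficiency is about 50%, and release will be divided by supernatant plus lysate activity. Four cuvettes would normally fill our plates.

Uneven student plating is the usual fear, but normalizing to total activity largely handles that.

Your budget depends more on the fact that each reading combines modified and unmodified cells. Those left out of a treatment carry on as before, making its contribution look slight. Something similar happens when newborn mice get a label-inducing drug only through their mother: too few cells are marked, probably because milk delivers little, and the lineage seems minor.

With half your cells secreting normally, the class may conclude that Munc13-4 does nothing.

Budget for enrichment. One day of G418 is enough to bring these cells to nearly 90% positive and can make this enhancement obvious, so your timetable survives. Add 0.6 mg/ml to both groups at 24 hours, wash at 48, and distribute equal viable numbers. Expect roughly 60% of your normal yield, and prepare at least eight cuvettes until a rehearsal gives you the real survivor count.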